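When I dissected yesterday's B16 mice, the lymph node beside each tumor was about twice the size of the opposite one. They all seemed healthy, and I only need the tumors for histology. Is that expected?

Yes, that is expected. The node draining a B16 tumor commonly reaches twice the size of the opposite one, as lymphocytes accumulate and its lymphatic sinuses expand. Enlargement alone doesn't mean metastasis or infection, and with healthy mice it is no reason to change your histology plans.

Keep the node out of your tumor block where you can, because it can be mistaken for a dense immune infiltrate. If spread ever matters, fix the node separately and section it, since even a black node may just contain drained melanin. For the tumors, slices 3 to 4 mm thick and about 24 hours in 10% neutral buffered formalin work well. If you plan immunohistochemistry, choose a red chromogen, as melanin looks much like brown DAB.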